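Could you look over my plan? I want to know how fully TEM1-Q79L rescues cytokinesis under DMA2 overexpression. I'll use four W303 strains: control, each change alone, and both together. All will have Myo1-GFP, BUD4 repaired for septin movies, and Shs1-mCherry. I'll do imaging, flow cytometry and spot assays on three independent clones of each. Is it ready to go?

Your strains all share an alteration made just to help the measurement. What an established stock has lost or gained can shape a readout and be mistaken for an outcome of the experiment. Bacillus workers meet this in WB800, whose chromosome holds leftover vector DNA that can make a failed transformation test positive by PCR.

For you, the shared feature is full-length Bud4, which ordinary W303 lacks. TEM1-Q79L restores septin clearance and proliferation either way, but cytometry shows restored division only with the native truncation. We don't know why. All three clones would tell you that rescue is partial, and you'd blame the suppressor.

So first add the same four genotypes with the native allele. Don't substitute a deletion, which by itself lets most DMA2-overexpressing cells clear their septins. Put all eight through cytometry and spotting, and extend your movies to the truncated defect and suppressed strains. Keep separate scores for clearance, constriction, division and growth, and say which are rescued with which allele.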